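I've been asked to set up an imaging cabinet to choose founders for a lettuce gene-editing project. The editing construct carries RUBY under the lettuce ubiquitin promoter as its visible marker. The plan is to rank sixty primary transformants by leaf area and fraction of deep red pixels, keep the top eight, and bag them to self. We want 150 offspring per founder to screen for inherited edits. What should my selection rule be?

This ranking would favor the founders least likely to give me 150 offspring. Solid dark red lettuce regenerants with this cassette yield roughly 0–50 selfed seeds, even when they are large and their pollen is yellow. Perhaps pigment production drains them, or perhaps high expressers come out of culture with weak fertility in both sexes.

I need the cabinet to retain a patchy class too, since those plants seed more often and can have fully red offspring.

The dark plants fail as fathers but accept wild-type pollen, so I'll sow wild type to bloom alongside them. At first flowering I'll take a few red and a few green plants, wipe wild-type pollen onto the stigmas of about ten heads each, and tag another ten to self. Filled seeds per head, counted two to three weeks later, will tell me how large a screen is realistic. Crossing should get me offspring, but I can't budget on getting more that way.

I'll keep both color classes and go on pollinating the dark founders unless their selfed counts put 150 within reach.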